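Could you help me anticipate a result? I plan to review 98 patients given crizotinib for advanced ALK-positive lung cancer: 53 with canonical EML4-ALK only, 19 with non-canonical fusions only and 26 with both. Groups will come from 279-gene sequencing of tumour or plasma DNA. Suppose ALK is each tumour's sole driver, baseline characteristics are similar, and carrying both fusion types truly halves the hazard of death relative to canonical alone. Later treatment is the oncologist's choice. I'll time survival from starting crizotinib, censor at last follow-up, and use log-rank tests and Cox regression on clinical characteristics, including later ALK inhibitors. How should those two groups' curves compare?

Halving the hazard makes survival in the dual-fusion group the square root of survival in the canonical group, provided nothing else separates them.

One possible distortion is an uneven share of co-alterations, such as EGFR mutations, giving one group access to other effective drugs. That would require several patients with a second actionable driver, whereas ALK is the sole driver here, so it can be dismissed.

Later ALK inhibitors matter more because they prolong survival. However, cancelling a twofold advantage would require substantially better access for canonical patients, and nothing suggests that. These drugs should enter the Cox model as a time-dependent covariate, since an ever-versus-never variable credits them with the time patients survived before receiving them. That choice affects the adjusted estimate and leaves the Kaplan-Meier curves untouched.

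The curve for the 26 patients with both fusion types should therefore lie above that of the 53 canonical patients, at about 71% when canonical survival is 50%, and 50% when it is 25%. With steady hazards, the median should roughly double, if it is reached. Assuming 40 to 50 deaths, a hazard ratio of 0.5 would have a rough 95% interval of 0.26 to 0.95, so log-rank significance is about an even bet.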